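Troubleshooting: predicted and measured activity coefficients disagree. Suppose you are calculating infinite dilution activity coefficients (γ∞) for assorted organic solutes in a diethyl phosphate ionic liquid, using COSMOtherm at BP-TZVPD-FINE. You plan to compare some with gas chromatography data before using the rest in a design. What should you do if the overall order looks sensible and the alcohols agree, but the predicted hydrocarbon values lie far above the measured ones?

Suspect the calculation level, even though it is the most expensive one. In 1-ethyl-1-methylpyrrolidinium and 4-ethyl-4-methylmorpholinium diethyl phosphate at 308–358 K, FINE is about tenfold high for C7–C10 n-alkanes and four- to sixfold high for cycloalkanes and alkenes. The interaction model may limit accuracy more than the quantum chemistry does. A sensible order is no reassurance, because all three levels rank diverse solutes well even when their values are badly wrong.

Move the hydrocarbons to BP-SVP-AM1, the cheapest level, which comes closest while running low. BP-TZVP runs even lower. Leave methanol, ethanol, small ketones and tetrahydrofuran at FINE. Results differ between labs, and the ordering is not established for other ions or parametrization releases, so confirm the assignments as follows.

1. Gather measured γ∞ for two or three members of each solute family, in your liquid or its nearest relative. Agreement for alcohols says little about hydrocarbons.
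2. Predict those values at all three levels, at the measurement temperatures. Build the solutes and ions to match each parametrization. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points.
3. Bring everything to one mole-fraction basis. When cation and anion are separate components, divide predicted γ∞ by two to obtain the ion-pair value, unless the software has done so. This factor can change which level wins, but cannot by itself explain a tenfold gap.
4. For each family and level, calculate ln(predicted/measured) for every point, square it, average the squares and take the square root. A score near 0.7 means about twofold error, and one near 2.3 means about tenfold. Avoid percentage errors, which favor low predictions because an underestimate can never exceed 100%.
5. Recalculate each family at its lowest-scoring level, keeping your usual level where scores tie. If no level is accurate enough for the design, use measured values for that family.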